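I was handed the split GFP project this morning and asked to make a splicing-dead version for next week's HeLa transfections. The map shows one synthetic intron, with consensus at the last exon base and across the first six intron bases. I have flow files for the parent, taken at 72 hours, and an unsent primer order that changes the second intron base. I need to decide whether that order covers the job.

That order gives me only one hit. With both flanks intact, I should expect plenty of green cells, perhaps nearly as many as with the parent. U1 can probably still pair, and each cell gets enough plasmid for inefficient splicing to register.

I need a second hit, either in the other donor base or in a flank. I'll rewrite the primers to change positions one and two together. This rule has only been established for one intron, so I'll run the double mutant beside the parent, single mutant and marker-only cells before calling it dead.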